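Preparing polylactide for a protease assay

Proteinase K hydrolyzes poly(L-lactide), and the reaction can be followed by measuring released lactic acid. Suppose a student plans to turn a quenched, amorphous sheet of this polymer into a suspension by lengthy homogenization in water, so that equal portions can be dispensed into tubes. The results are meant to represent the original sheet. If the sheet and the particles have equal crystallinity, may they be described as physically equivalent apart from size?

Equal crystallinity is insufficient, because it says nothing about how the remaining polymer is divided between mobile and rigid amorphous material. In amorphous PET film, extended homogenization in water moves material from the mobile to the rigid fraction with no significant change in crystallinity. That behavior is known for PET, and for polylactide it should be checked directly.

The sheet and the dried particles are examined by differential scanning calorimetry after a heat-capacity calibration. The first heating is used because melting removes the effects of preparation. Three quantities follow, on a per-gram basis:

- The mobile fraction is the heat-capacity step at the glass transition divided by the step for fully amorphous polymer.
- Crystallinity is the melting enthalpy, less the magnitude of the cold-crystallization enthalpy, divided by the melting enthalpy of fully crystalline polymer.
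- The rigid fraction is what remains of the whole.

Both reference values must be literature values for polylactide. A reduced step with steady crystallinity reveals a conversion to rigid material. The student should call the bulk fractions unchanged only when all three agree within measurement error.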